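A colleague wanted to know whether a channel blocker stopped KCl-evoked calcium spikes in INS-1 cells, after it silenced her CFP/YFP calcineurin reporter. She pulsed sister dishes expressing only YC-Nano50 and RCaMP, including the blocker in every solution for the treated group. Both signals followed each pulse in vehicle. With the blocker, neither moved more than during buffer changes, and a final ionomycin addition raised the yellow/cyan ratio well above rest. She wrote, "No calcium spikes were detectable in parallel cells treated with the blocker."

Her reading is sound, and the sentence can stand. A flat calcium trace deserves suspicion when it comes solely from a lower-affinity sensor, such as an early RCaMP, because a drug may shrink spikes below that sensor's range without stopping them. Her cells also contained YC-Nano50, which has a Kd of about 50 nM and responds to the small rises that RCaMP would overlook. It stayed flat too.

The rest of her record supports taking that result at face value. The vehicle dishes show that the stimulus and both indicators worked. The ionomycin response shows that YC-Nano50 was not already saturated at rest. No other CFP/YFP sensor was present to contaminate its ratio, and the silent calcineurin reporter in her original dishes gives no hint of missed calcium signals.

She can go ahead with the usual figure, showing baseline-normalized traces for both conditions with the pulses and buffer changes marked. She should retain the word "detectable," since every measurement has a limit. No further indicator is needed for this claim.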